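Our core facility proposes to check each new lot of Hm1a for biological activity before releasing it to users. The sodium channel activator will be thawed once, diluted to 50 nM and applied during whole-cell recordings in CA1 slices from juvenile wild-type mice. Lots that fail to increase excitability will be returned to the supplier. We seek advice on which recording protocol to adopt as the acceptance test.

You intend to judge a material by the response of a system with several stages. That works only if the test engages the stage the material affects. Otherwise, the test's blind spot gets recorded as a defect in the product.

A facility would naturally favour spike counts during long somatic steps, because they are easy to standardise. However, active Hm1a can leave those counts unaltered, probably because current delivered at the soma avoids the dendrites' amplification of synaptic input. You could end up returning good lots.

Write the procedure around a fixed synaptic stimulus that initially fires the cell half the time. The operator should hold the cell near −60 mV, find a Schaffer collateral intensity giving four to six spikes per ten shocks at 1 Hz, and lock that setting before adding peptide. No blockers are needed. Active material raises single-shock spike probability in wild-type pyramidal cells as well as oriens interneurons with inhibition intact, so either population should serve.

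Ten trials are too noisy for a verdict from one cell. Establish the pass mark using a trusted lot and time-matched vehicle, then judge each delivery by its mean probability increase across a group of cells.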